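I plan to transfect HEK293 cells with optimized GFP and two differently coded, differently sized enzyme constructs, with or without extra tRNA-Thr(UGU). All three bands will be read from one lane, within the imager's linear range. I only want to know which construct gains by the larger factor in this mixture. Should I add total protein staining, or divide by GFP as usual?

Saturation would be the usual worry, but your bands will be in range. The plan does resemble a known trap, in which treatment moves the reference, as when certain inhibitors deplete the kinase AKT and exaggerate phosphorylation measured against it. Indeed, this tRNA raises optimized GFP in HEK293 cells although GFP nearly lacks its matching codon. Measuring either construct's true gain would therefore require total protein as the reference.

To reverse a ranking, however, the distortion must affect the contenders unequally. Yours share a lane and hence the very same GFP value. If GFP doubles, gains of sixfold and fourfold become threefold and twofold, and the winner still leads by a factor of 1.5.

Divide by GFP as usual, label the values as relative to GFP, and compare the constructs within each transfection.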